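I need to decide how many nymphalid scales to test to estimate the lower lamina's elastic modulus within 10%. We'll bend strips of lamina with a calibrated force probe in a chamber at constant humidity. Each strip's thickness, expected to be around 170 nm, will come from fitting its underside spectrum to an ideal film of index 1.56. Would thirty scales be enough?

Changing water content would ordinarily be my concern, but the chamber takes care of it.

Before counting replicates, I notice that one input is itself the output of a simplified model. Replication shrinks scatter but leaves a shared bias intact, and raising the biased quantity to a power magnifies the damage.

Bending stiffness goes as thickness cubed. If a strip fitted at 170 nm is really 150 nm thick, I'll underestimate its modulus by nearly a third, with thirty scales or three hundred.

An error of that size is plausible. Lamina spectra can have peaks and troughs 40–80 nm redder than sections predict, which inflates fitted thickness by 20–25 nm. It isn't accounted for by tilt or metal coating, and its origin remains open. Since labs disagree about it, I need our own figure.

I'll start with a pilot of paired spectra and edge-on sections covering several thicknesses, with at least twelve readings across three scales for each. I'll fit a thickness offset and validate it on separate specimens. Only then will I set the sample size, including the calibration's uncertainty, which roughly triples in percentage terms in the modulus.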